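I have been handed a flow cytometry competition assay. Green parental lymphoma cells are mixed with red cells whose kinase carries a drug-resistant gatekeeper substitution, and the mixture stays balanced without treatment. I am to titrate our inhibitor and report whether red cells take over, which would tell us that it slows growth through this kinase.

Balanced growth doesn't tell me the enzyme is healthy. Red cells might have half the activity and lean on another kinase. If our compound hits that too, they could tie or lose despite on-target action.

First I'll compare mutant and wild-type phosphorylation of a separate substrate, without drug, per amount of enzyme. Then I'll add two titrations: a selective inhibitor of the likeliest backup, and a second target inhibitor that spares it and that the mutant resists. Red losing only under the former would suggest compensation. Evidence for this mechanism is thin, so I'll check whether restoring activity removes the disadvantage.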